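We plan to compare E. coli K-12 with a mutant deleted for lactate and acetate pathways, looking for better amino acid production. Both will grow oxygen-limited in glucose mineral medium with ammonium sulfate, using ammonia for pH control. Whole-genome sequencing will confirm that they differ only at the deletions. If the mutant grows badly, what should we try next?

Best answer: People will suggest a stray mutation, but your sequencing covers that. I would examine the minimal recipe, whose replenishment depends on the very metabolism you changed. Cells with plenty of fuel can lack something else and appear incapable. Isolated mouse muscle, for instance, shows no detectable increase in protein synthesis when stretched in simple buffer, yet responds in complete medium, possibly because it is better nourished.

Less acid means less ammonia delivered, so your mutant might look worse than it need be, and get discarded. In oxygen-limited Corynebacterium glutamicum, adding 5 g/L urea lifts Δldh growth from about half the parent's to roughly equal, perhaps through nitrogen or CO2.

Transfer to E. coli is only a suspicion, and K-12 lacks urease. Before blaming redox balance, test extra ammonium and bicarbonate, separately and together, in both strains. Matching that urea dose takes about 170 mM ammonium and 80 mM bicarbonate. Shortlist by product per dry biomass, checking titre too, and compare any rescued strain with its parent in the same supplemented fed-batch.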